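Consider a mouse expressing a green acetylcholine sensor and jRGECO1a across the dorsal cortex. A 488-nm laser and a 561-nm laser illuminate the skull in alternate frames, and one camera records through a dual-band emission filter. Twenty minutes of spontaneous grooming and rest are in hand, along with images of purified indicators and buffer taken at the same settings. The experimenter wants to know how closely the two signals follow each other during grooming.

Each frame in such a recording collects light from every indicator that its source excites, because the emission filter passes both colors. Red frames can therefore contain green fluorescence when the source is a phosphor-converted 565-nm LED, whose secondary peak near 425 nm may pass the excitation filter. That arrangement calls for an added 450-nm longpass.

Here the source is a 561-nm laser. It has no violet peak, and the green sensor barely absorbs at its wavelength. No extra filter is needed, and the red frames can be used as recorded.

Proceed with the ordinary correction for blue light exciting jRGECO1a. Subtract the buffer blank from the red protein images, and take C as the slope of 488-nm against 561-nm fluorescence. Compute F488(corrected) = F488 − C × F561, then calculate ΔF/F and correlate the channels during grooming. The subtraction adds noise and ignores hemoglobin absorption, so omit it if contamination is small beside the green signal. A negative dip at zero lag suggests overcorrection, but do not force the correlation to zero, since acetylcholine and calcium do covary.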